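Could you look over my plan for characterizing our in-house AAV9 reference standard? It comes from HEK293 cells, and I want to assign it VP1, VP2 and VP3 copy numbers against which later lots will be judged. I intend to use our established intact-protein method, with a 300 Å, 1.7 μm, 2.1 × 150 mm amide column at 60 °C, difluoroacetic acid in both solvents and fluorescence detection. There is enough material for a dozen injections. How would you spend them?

The 60 °C column is what catches my eye. When AAV2 is run that hot in this kind of hydrophilic interaction separation, VP1 overlaps VP2 and some of its signal is integrated as VP2. The apparent VP1:VP2 ratio falls to about half its 25 °C value, and the ranking can flip while the peaks remain visible and repeatable. At 25 °C the pair separates almost to baseline. Your AAV9 may behave similarly, so spend six injections on temperature before assigning anything.

1. Run the standard three times at 60 °C and three times at 25 °C, equilibrating fully at each setting. Load 1 μg undiluted, excite at 280 nm and record emission at 348 nm.

2. Use the same gradient for both sets. Keep your own, or borrow this AAV2 program, with 0.1% v/v difluoroacetic acid in both water and acetonitrile. At 0.1 mL/min, hold 85% acetonitrile for 3.5 minutes, drop to 64.5% over 0.1 minute, hold for 7.1 minutes and ramp to 58.5% over 21.3 minutes. Allow for later elution on the cooler column.

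3. Confirm each peak's identity by intact mass. Calculate copies per capsid as 60 × peak area / total capsid protein peak area, including minor peaks. Without calibration, report these as apparent copy numbers.

4. Compare the two sets on the depth of the VP1/VP2 valley, the VP1:VP2 ratio and the pair's combined share of the total. Signal passed between neighbors changes their ratio while leaving their sum alone.

5. Check the ranking by deconvoluted intact mass spectrometry. Sum the extracted ion areas over each main protein's proteoforms and normalize the total to 60. Use this for rank order only, since with AAV2 the mass spectrometric ratio itself rises on heating.

If cooling deepens the valley and moves the ratio while the combined share holds steady, assign the standard's values at 25 °C and run later lots there too. Otherwise, keep your established method.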